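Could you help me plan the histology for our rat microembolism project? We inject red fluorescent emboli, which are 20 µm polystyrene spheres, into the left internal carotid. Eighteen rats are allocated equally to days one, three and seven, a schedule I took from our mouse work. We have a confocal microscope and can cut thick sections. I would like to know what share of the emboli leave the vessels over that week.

Keep your schedule. Borrowing mouse timing causes trouble when the emboli are small fibrin clots, which can disappear from rat brain within a day. Yours are polystyrene, so they will still be there to score on day seven. You need neither an hourly clearance pilot nor a second particle to verify delivery.

1. Give every rat the same known number of well-suspended spheres. Keep the dose low, since the spheres block vessels and can make the barrier leak.

2. On each scheduled day, inject fluorescent lectin intravenously shortly before collecting the brain. This marks perfused vessels.

3. Fix and section the brains, then stain for laminin to show the basement membrane. Choose labels distinct from red, and use an aqueous mounting medium because some organic solvents damage polystyrene.

4. Search the same regions and amount of tissue in every animal. Exclude brains with few or no spheres, using a threshold set in advance. Since these particles do not dissolve, an empty brain points to a failed injection.

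5. Take a confocal stack through each sphere. With the collection day concealed, score it as within the lumen, outside the lumen but within laminin, or beyond laminin. Follow the vessel through the stack, because a blocked segment may take up little lectin.

6. For each rat, divide the count in each category by the total scored. Compare days with the rat as the experimental unit, and report counts, exclusions and the amount of tissue searched.

Expect nearly all spheres to be intravascular on day one and most to remain so on day three. By day seven, roughly half may be leaving or outside, so your schedule should capture the change. Describe the result as bead extravasation, since the proportions do not carry over to degradable clots.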